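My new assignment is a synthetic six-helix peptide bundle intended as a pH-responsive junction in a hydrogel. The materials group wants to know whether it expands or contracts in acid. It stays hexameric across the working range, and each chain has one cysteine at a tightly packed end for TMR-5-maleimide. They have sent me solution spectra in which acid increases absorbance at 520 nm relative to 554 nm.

Before I write "contracts," I should ask what limits dimer formation here. With hardly any tether, dyes on a stiff bundle can be neighbors and still be unable to lie face to face. An expanded, softer junction might make more dark dimers. That explanation is unproven and may not carry over to peptides, so I will test the band on bundles of known conformation.

The deciding measurement is how much neighboring dyes depolarize one another by energy transfer. At 0.05 dye per chain, roughly nine in ten labeled hexamers should carry a lone dye. At 0.5, roughly nine in ten should carry several. I will take both through the pH range in dilute solution, measuring anisotropy as (IVV − G·IVH)/(IVV + 2G·IVH), with G = IHV/IHH.

Expansion should raise the heavily labeled sample's anisotropy, and contraction should lower it. I can trust either outcome only if the lone dyes ignore pH and lifetimes remain equal throughout, because shortened lifetimes could imitate expansion. The group will get a direction, without distances.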